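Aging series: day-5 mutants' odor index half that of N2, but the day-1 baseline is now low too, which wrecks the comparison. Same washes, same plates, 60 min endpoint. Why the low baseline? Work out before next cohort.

My best bet is that something shared has drifted, since the baseline used to be fine. I'll check day-1 N2 against earlier runs first: a drop there points to materials or culture, while a mutant-only drop points to the last two causes.

1. The plates or odor may have aged, as the same batch still dries in storage. I'll use plates of a fixed age and dilute odor that morning.

2. The cohort may have been crowded, starved or contaminated. I'll keep both strains clean and fed for three generations.

3. The mutants may develop slowly and have been too young. I'll time day 1 as 24 hours after L4 for each strain.

4. The mutant may have a real early defect. Many worms near the origin, with catch-up by 120 minutes, would suggest slow movement, while mobile worms choosing poorly would suggest sensing.

Before the next cohort, I'll test day-1 adults of both strains on old and fresh plates with old and fresh odor, three plates each, scoring at 60 and 120 minutes. If fresh materials don't help, I'll thaw new stocks.

If only the mutant stays low, I'll compare each strain's decline from its own baseline across three cohorts, testing the genotype by age interaction. For now, the day-5 gap doesn't show faster aging.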